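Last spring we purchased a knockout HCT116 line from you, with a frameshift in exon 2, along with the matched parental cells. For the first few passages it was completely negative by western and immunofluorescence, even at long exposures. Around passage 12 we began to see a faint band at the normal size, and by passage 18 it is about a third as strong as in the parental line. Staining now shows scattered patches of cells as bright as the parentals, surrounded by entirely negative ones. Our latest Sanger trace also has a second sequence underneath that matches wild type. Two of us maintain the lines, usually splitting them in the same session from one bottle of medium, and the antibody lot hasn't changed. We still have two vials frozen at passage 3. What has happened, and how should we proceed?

Your knockout culture has most likely picked up parental cells, which are gradually taking over. Fully bright patches among negative cells, a strengthening band and a wild-type sequence all point to a mixed population, and the shared medium offers an easy route. A few cells are enough if the knockout grows more slowly.

Less likely, a few unedited cells were present in the original stock, or the frameshift has reverted. HCT116 is deficient in mismatch repair, so reversion is worth considering if the edit is a single base in a mononucleotide run. STR profiling is unlikely to settle this because the lines share a background.

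Stop using the current culture and keep a pellet. Thaw one passage 3 vial, leaving the other frozen, and expand it with fresh reagents. Confirm it by western, staining and sequencing, test for mycoplasma, and freeze ten to twenty vials as early as possible. Sanger sequencing misses minor populations below roughly 10%, so scan several thousand stained cells for positives and, ideally, run amplicon deep sequencing alongside the late pellet. If the early cells are clean and stay so when handled separately, contamination during culture is almost certainly the explanation.

If passage 3 contains positive cells, send us the lot number, traces and images so that we can check our stock and discuss replacement. You can also recover the line by limiting dilution at about 0.5 cells per well, keeping two or three verified clones. Should positives reappear in an isolated clone, suspect reversion and switch to one with a different edit.

From now on, give each line its own medium, PBS and trypsin, and have only one in the hood at a time, knockout first. Return to frozen stock after about ten passages. Repeat key experiments from passage 12 onwards, and check any from just before, since the mixture predates the visible band and could have weakened your phenotype.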